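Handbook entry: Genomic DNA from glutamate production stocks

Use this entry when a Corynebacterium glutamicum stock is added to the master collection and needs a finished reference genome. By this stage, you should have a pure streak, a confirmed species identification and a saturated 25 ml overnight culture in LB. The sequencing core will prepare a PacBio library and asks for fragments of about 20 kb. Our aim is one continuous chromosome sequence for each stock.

Lyse with Zymolyase plus detergents, because beads can leave only 2–8 kb fragments and detergents alone can fail to open these cells. Although the bacterium lacks yeast glucan, Zymolyase preparations also contain protease.

1. Collect the cells at 4,000 × g for 5 minutes to remove the medium.
2. Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T. Do not substitute purified glucanase, which would omit the protease.
3. Hold at 50°C for 30 minutes to encourage proteolysis.
4. Hold at 37°C for 3 hours, occasionally mixing gently. Watch for viscosity, which signals long DNA.
5. Extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, using inversion and wide-bore tips to limit shearing.
6. Quantify by fluorometry and confirm roughly 20 kb on a pulsed-field gel, since concentration says nothing about length.

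The protease's role is unproven and testing is limited, so give each new stock an enzyme-free control.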